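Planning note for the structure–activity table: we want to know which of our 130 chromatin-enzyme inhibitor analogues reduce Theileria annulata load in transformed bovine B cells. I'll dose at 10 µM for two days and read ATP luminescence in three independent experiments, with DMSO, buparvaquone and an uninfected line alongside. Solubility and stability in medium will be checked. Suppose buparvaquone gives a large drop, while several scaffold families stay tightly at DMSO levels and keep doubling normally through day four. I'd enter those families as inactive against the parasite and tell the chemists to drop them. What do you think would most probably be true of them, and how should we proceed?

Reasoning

Your shortcut has a sound basis, since these cells need the parasite to keep proliferating. Normal doubling through day four therefore argues against rapid parasite killing, and your solubility and stability checks should deal with compounds that simply vanish from the medium. The uninfected line helps identify host toxicity, but that only matters when the signal falls.

So what does buparvaquone actually validate? It poisons parasite respiration, showing that a badly disabled schizont stops supporting its host. Your question is about load, though, and the ATP comes overwhelmingly from the bovine cell. Two wells with identical luminescence need not contain the same amount of parasite. Each schizont has many nuclei, and I see no reason that host growth should track their number proportionally. A schizont with half as many could still supply enough transforming signal.

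That matters for chromatin inhibitors, which could slow parasite replication without stopping its metabolism. If the host kept dividing faster than the parasite, load per cell would fall while the culture looked just like DMSO. Extending to day four catches this only if the parasite drops below whatever the host requires, and tight replicates cannot help with that.

I am fairly confident these families do not eliminate the parasite at this exposure. Many may be truly inactive, but there is a real chance that some reduce load substantially while sparing the host, which is the selectivity you would want to keep.

I would enter them as having no effect on host growth, with parasite load undetermined. Before the chemists drop anything, stain a few representatives per family at days two and four with a DNA dye and a schizont marker, and count parasite nuclei per host cell alongside DMSO and buparvaquone. Drop the families whose counts also stay unchanged.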